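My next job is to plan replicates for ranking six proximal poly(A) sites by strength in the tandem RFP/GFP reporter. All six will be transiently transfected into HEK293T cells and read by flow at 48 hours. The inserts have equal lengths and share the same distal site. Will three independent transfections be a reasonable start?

Spacing can shift the isoform ratio, but equal insert lengths take care of that. I also notice that I'm trusting unintegrated DNA to report on processing. Such DNA can flatten differences between hosts, though no one knows why, and so a transient poly(A) reporter may miss a contrast between lines that piggyBac integration reveals.

For that to mislead me, I would have to be comparing lines. I have only HEK293T, and ranking sites within one line is a job that transient reporters do adequately.

I'll go ahead with three transfections on separate days, each including all six constructs and a control without the proximal site. I'll subtract that day's control from each median log2(RFP/GFP) and rank the averages, with the highest marking the strongest site.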